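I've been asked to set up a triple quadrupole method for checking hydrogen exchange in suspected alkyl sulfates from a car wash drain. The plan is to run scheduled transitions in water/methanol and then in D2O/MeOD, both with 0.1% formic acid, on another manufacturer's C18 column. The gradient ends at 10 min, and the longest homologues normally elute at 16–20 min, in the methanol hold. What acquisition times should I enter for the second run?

I should run dodecylbenzenesulfonate and a late neutral compound in both eluents before entering any late windows. That means unscheduled full scan with a long hold, extracting their predicted masses over the entire run.

My reason is what happens on Kinetex C18 EVO. There, long-tailed anionic surfactants from the methanol hold can arrive as much as 10 min earlier in D2O/MeOD, sharpened and crowded near the end of the gradient. Whether our column does the same is unsettled, but a scheduled transition records nothing outside its window, so I could mistake a moved peak for an absent one.

If the sulfonate moves forward, I'll first try monitoring every late transition from 8 min to past its normal time, looking hardest at 10–13 min. That range is unproven, so the standards will set its final limits. The alkyl sulfate precursors keep their usual negative-mode m/z, because ionization removes their only deuterium.

Peaks within the gradient get 0.4 min windows. I'll book the standard injections first, and again for each new MeOD lot.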